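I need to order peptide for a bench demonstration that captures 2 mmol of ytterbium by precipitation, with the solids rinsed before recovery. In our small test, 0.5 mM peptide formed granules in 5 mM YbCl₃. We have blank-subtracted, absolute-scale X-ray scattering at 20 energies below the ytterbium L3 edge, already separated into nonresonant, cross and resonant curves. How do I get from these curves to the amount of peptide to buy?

Your order depends on x, the number of ions each peptide actually binds. Granules grown in excess YbCl₃ may also collect salt, which survives blank subtraction but can rinse away. Treating them as uniform peptide–metal spheres could leave you with roughly a tenth of the peptide you need.

Instead, fit lognormal spheres made of peptide·Ybₓ, separate YbCl₃ and water. For each solute, calculate nᵢ = φᵢdᵢN_A/Mᵢ from its volume fraction, density and formula mass. With electron counts Zᵢ, use Δρ = n₁Z₁ + n₂Z₂ − (φ₁ + φ₂)(0.334 e/Å³) and metal density m = xn₁ + n₂. Fit your three curves jointly as Δρ²P, Δρ·mP and m²P, where P is their shared, absolutely scaled sphere term.

Profile chi-squared against x within plausible density and fraction bounds, because scattering cannot uniquely apportion the metal. Before ordering, assay a washed, redispersed pellet by ICP-OES and ultraviolet absorbance, and use that ratio if x is loosely determined.

You need at least 2/x mmol of peptide, plus an allowance for any that stays dissolved.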